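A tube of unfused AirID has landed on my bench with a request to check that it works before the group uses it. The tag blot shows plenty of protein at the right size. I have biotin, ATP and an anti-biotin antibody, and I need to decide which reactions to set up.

I need something for it to label. Active free AirID, unlike BioID or TurboID, leaves no detectable biotin band at its own size, although its bait fusions can. Blotting it alone therefore cannot distinguish working enzyme from dead enzyme.

I will add biotin, ATP and an AviTag-bearing protein of a different size, then prepare a matching tube without enzyme. A biotin band on that protein, above the control, will establish catalysis. Showing proximity labelling will take a bait fusion and a known partner. I will not discard this tube over a blank near 35 kDa.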